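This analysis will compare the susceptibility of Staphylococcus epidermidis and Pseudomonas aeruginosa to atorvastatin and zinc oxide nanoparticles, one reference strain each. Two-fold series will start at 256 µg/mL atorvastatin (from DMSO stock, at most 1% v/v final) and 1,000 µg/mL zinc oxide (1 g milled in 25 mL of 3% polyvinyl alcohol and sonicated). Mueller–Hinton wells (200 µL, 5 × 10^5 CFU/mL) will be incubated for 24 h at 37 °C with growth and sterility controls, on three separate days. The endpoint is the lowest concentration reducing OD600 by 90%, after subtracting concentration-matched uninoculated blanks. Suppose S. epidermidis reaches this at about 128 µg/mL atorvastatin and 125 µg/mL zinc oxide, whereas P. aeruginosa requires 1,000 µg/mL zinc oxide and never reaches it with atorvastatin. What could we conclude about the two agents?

Blank subtraction removes the turbidity of the particles and drug, so the remaining OD600 tracks growth. Could the carriers inhibit growth themselves? DMSO is at most 1%, which both species tolerate, and the largely inert polyvinyl alcohol is diluted 40-fold to 0.075% even in the top well. Neither could plausibly cut growth by 90%.

We would therefore conclude that zinc oxide inhibits both strains, with S. epidermidis roughly eight times more susceptible (125 versus 1,000 µg/mL). Atorvastatin inhibits S. epidermidis weakly, at about 128 µg/mL, while its endpoint for P. aeruginosa exceeds 256 µg/mL. These values describe growth inhibition in the two reference strains, to within about one two-fold dilution.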